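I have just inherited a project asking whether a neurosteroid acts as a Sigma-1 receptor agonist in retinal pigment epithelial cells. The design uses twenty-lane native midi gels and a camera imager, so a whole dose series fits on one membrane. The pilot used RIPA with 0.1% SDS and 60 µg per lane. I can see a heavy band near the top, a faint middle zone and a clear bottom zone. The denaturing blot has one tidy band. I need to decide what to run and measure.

First I need knockout lysate next to wild-type on the native gel, and I will measure only what disappears in the knockout. That heavy top band is probably background. The tidy denaturing blot cannot vouch for it, because native gels present different epitopes and complexes. If it equalled all the specific signal, counting it would make a true 10% oligomer fraction read as 55% and blunt every dose effect. A wider gel and a camera change none of that.

Next I will compare 25 and 60 µg. The top should fade at the lighter load, but real bands fade too, so the knockout decides. I will keep the heavy load for seeing weak oligomers only if the zones stay separate.

Then I will give intact cells 2 µM BD-1047 for three hours. This antagonist should move signal from bottom to middle. If everything agrees, I can label the top non-specific, the middle oligomers (O) and the bottom protomers (P), possibly including dimers. Until then, my labels are provisional.

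For each lane I will calculate O/(O+P) and P/(O+P). I won't normalise to the denaturing blot, since the antibody seems to react differently across formats.

What about the steroid? Untreated receptor is already mostly protomer in this buffer, so an agonist alone may show nothing. I will find a low antagonist dose that still stabilises oligomers, trying 0.05 µM, and co-incubate with increasing steroid. Antagonist alone is my comparator, and PRE-084 is my positive control. With an affinity near 100 nM, I may need a 100- to 1,000-fold excess. That much lipid could disturb membranes, so I also want a functional assay.

The evidence for this approach is narrow, so I will repeat the knockout comparison whenever conditions change. Milder detergents might preserve real large assemblies. My fractions will describe what survives extraction, without establishing stoichiometry or proportions in living cells.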